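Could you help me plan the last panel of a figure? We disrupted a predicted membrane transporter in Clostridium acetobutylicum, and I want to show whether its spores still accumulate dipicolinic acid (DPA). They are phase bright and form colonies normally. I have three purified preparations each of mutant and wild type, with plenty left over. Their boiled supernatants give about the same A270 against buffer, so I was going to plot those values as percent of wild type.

Hold the plot, because other UV absorbers can make nearly DPA-free spores read like wild type. Brightness and colony formation do not settle it either.

Divide each of your six preparations equally, boiling one portion for an hour and keeping its partner at 37°C. Pellet, then show both supernatant readings and boiled minus unboiled. A high unboiled value with little gain is the warning sign.

Then assay all twelve supernatants by terbium fluorescence (270 nm excitation, 545 nm emission) against buffer-matched DPA standards. If spiked DPA is recovered, use the terbium differences per spore for your panel.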